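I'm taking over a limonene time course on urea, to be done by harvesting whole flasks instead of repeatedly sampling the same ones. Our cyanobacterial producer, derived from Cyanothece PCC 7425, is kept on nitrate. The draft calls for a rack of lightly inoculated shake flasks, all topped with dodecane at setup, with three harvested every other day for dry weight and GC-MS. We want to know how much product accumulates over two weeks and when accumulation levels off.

Above all, I need to keep the dodecane out for the first 72 hours. With this strain, overlaying a sparse urea culture at setup reduces both biomass and recovered limonene. The draft would be fine on nitrate, where growth is barely touched, but here both curves would describe inhibited cultures. Harvesting separate flasks doesn't get around that, as each would have had the same early exposure.

I'll prepare BG-11 with no nitrate and with 3.78 mM sodium carbonate, then supplement it with 9.52 mM sodium bicarbonate and 2.92 mM calcium chloride. The starter gets two washes in that medium. I'll make one suspension at an OD750 of 0.15 with 1 mM urea and divide it among the flasks, which will shake at 30°C under 18.75 µmol photons/m²/s.

On day 3, every remaining flask gets 20% (v/v) dodecane. On days 4 and 8, each gets 1 mM more urea. Loading all the nitrogen at the start would save pipetting, but a dose over 2 mM means a shorter healthy growth period and less biomass.

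The day 2 harvest will give me dry weight only. I'll mark its limonene as not collected, since entering zero would imply that the cells made none. From day 4 onward, I'll multiply the concentration in each overlay by the solvent volume and divide by the culture volume. Dry weight gets its own plot, because product per gram alone could hide poor growth.

I should warn the group to expect a final yield of around half the nitrate level or less. That deficit may be the solvent's doing or may come with growing on urea, and these curves won't tell the two apart. I'm rewriting the schedule with the overlay at 72 hours and labelling the product curve as limonene recovered from day 3 onward.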